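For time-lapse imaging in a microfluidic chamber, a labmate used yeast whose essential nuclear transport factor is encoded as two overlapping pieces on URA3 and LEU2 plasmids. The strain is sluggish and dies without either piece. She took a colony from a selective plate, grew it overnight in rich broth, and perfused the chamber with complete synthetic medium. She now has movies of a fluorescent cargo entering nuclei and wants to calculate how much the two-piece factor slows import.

These movies could understate the slowdown. Needing the factor does not force cells to keep it in pieces, since recombination through the overlap may regenerate the intact gene and give faster-growing descendants. Neither her broth nor her perfusion medium selected against cells that then dropped a plasmid. She should repeat the imaging with uracil and leucine omitted throughout, including the overnight culture and the chamber feed. Such rapid reversion is only thinly documented, and selection may miss some recombinants, so she should immunoblot each loading culture and reject any containing the full-length factor.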